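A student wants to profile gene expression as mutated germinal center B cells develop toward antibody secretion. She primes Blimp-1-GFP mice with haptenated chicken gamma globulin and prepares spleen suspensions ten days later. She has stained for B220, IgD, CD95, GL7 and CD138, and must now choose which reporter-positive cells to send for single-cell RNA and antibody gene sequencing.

Question 1. What would a strict GL7-high gate cost her?

She would miss later mutated cells, because GL7 appears to drop as Blimp-1 climbs.

Question 2. What should she collect instead?

Among B220-positive, IgD-low, CD95-positive cells, she should plot GL7 against GFP and keep all GL7-positive reporter-expressing cells. With little or no GL7, she should keep bright cells and discard dim ones, which are mostly germline.

Question 3. How can she confirm this?

Evidence is limited and comes from another antigen, so she should compare mutations in kept and discarded fractions with follicular B cell background.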